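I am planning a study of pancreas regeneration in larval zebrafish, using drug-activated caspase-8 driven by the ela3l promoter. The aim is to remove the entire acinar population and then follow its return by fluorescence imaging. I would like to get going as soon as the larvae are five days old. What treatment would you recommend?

Apply 5 µM AP20187 at 7 days post fertilization and wash it out at day 9. That leaves virtually no acinar tissue, whereas the same treatment on days 5–7 spares about a twentieth. With such a remnant, you could not tell whether new tissue arose from progenitors or from acinar cells that never died. Clearance continues after washout, so measure the loss two to four days later, dividing reporter volume by that of age-matched controls. Keep your larvae the extra two days and start on day 7.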